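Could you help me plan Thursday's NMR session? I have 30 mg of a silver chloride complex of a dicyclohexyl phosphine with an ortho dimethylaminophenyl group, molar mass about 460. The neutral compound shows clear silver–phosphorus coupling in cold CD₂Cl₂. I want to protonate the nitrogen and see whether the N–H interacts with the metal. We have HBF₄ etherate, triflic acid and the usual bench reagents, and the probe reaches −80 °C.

Use HCl. Triflic acid is liable to strip out AgCl and protonate your phosphorus even when cold, and I suspect HBF₄ would too, though I have no direct evidence. Chloride seems to bind the silver and keep it attached, giving a zwitterion.

Take 10 mg, about 22 µmol, and run baseline spectra at −70 °C. Add 5.4 µL of 4 M HCl in dioxane in a dry ice bath, and load the tube without letting it warm. Some starting material may remain.

Expect an N–H around 10 ppm and methyl signals roughly 1 ppm further downfield. If the new phosphorus peak is broad, keep the sample and step to −60 °C, then −50 °C. The doublet may resolve only just below decomposition. It must persist under proton decoupling to count as Ag–P coupling. The precedent is a single ligand, so watch for a growing phosphonium singlet at every step.

Success will establish protonation with silver retained. It will not establish an N–H···Ag bond, because contact with chloride could give much the same spectrum.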